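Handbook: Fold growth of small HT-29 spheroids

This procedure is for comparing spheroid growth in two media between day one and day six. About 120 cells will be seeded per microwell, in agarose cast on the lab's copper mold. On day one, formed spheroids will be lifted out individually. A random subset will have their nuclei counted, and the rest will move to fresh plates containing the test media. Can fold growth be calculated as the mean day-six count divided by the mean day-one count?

Yes, use that ratio. Copper-cast agarose causes trouble when the number seeded stands in for a spheroid's starting number, because roughly a tenth to a half of the cells can stay on the walls. Here the baseline is counted in the harvested spheroids themselves, so any cells left in the microwells enter neither side of the ratio.

1. Assign the harvested spheroids at random to baseline counting or to either medium. This makes the counted subset representative of those that keep growing.
2. Count nuclei throughout each baseline spheroid on day one. This measures the starting number directly.
3. Count the day-six spheroids with the same staining and imaging method, so that the two measurements are comparable.
4. Record 120 as cells seeded in the methods. It describes the preparation and plays no part in the calculation.
5. Divide each medium's mean final count by the mean baseline count, with no subtraction, since both already describe only cells within spheroids. Report these ratios as growth from day one to day six.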